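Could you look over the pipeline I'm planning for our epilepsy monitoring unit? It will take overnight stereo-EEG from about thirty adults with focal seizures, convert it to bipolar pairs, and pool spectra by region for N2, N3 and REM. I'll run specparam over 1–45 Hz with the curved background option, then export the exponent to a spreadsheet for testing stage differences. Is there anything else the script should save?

Yes, save knee frequency and run your stage tests on it. Your curved model is log10 P(f) = b − log10(k + f^χ), and its exponent χ hardly changes across N2, N3 and REM. Your spreadsheet would suggest little difference, even though the bend sits clearly lowest in N3.

Convert specparam's knee parameter k to hertz with k^(1/χ). Then refit every spectrum in fixed mode, whose straight-line exponent distinguishes all three stages. Export three columns per region and stage, with knee frequency first and the two exponents beside it.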